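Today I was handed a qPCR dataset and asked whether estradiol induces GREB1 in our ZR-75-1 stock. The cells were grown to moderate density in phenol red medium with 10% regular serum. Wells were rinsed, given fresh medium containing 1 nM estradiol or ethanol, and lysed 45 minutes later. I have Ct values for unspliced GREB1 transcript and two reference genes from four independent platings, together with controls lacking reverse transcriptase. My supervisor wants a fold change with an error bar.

My first thought is whether anything could have concealed a response. In growth assays lasting days, these kinds of cells load their medium with secreted factors that blunt estradiol's effect. For that job I would seed thinly and exchange all the medium daily. Here, though, the wells were rinsed and the whole exposure was 45 minutes in fresh medium. There was no prolonged buildup during treatment, and no daily change to make. The standard analysis applies.

I will first check amplification efficiencies, reference gene stability and the controls without reverse transcriptase, since genomic DNA can mimic unspliced RNA. After averaging technical replicates, I will subtract the mean reference Ct from the GREB1 Ct to get ΔCt. For each plating, ΔΔCt is the estradiol ΔCt minus the ethanol ΔCt. With efficiencies near 100%, fold change is 2^(−ΔΔCt). I will calculate the mean and 95% confidence interval across the four ΔΔCt values before converting them.

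I will report this as early transcriptional induction in regular serum, without drawing conclusions about proliferation.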